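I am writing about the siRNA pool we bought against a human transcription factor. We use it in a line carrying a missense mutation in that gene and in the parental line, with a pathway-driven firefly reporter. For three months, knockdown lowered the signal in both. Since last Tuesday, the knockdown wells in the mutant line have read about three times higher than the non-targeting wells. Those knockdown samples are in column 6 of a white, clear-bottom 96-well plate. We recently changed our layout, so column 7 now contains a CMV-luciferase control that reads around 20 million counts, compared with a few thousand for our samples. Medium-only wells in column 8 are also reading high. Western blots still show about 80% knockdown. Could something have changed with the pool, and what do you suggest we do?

The pool is very probably fine, given your unchanged 80% knockdown. The likely cause is light leaking from the CMV control in column 7. At 20 million counts, just 0.05% crosstalk adds 10,000 counts to a neighbor, and clear bottoms let light travel between wells. The high medium-only wells on the other side fit this well.

1. Check last Tuesday against the date of the layout change, and compare column 8 with any distant blanks in your existing data.
2. Repeat with the CMV control on a separate plate. If you have lysate left, simply read it in a fresh plate without the control, and the usual decrease should return.
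3. Use solid white plates, transferring lysate if you need clear bottoms for culture. White backing tape helps less, because light still spreads through the base.
4. If the control must share the plate, dilute its lysate about 1,000-fold or use much less plasmid, and leave two empty columns around it.

If neighboring blanks stay high, remove their contents to a clean plate and read again. Signal that follows the liquid means carryover, so check tips and injectors. Only if the increase survives all this would I try a fresh siRNA aliquot and an earlier cell passage.

Rerun the affected plates, since subtracting the column 8 signal won't correct them reliably.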